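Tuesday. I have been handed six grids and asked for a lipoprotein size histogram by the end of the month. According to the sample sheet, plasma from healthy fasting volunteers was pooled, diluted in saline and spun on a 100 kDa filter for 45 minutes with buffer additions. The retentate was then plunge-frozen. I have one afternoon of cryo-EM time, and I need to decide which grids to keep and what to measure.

A cryo-EM image adds together everything through the depth of the ice, and this ice will be full of protein. The filter keeps immunoglobulins, fibrinogen and part of the albumin despite the washes. My instinct is to look for LDL because it is so common, but that background will obscure it. A histogram of everything I can pick would skew large.

So I will judge each grid on thin vitreous ice and discernible VLDL: filled spheres, about 30–80 nm, with no bilayer. I will accept graininess, mark 18–25 nm candidates as putative, and treat the odd small vesicle as a bonus. Pilot counts will tell me how many images to collect, and I will label the histogram as visible VLDL only.

Should I ask for a 35 nm size exclusion run? That would clean up the VLDL images but deplete LDL. For LDL sizes I need NMR or a trial density isolation.

I cannot say how much LDL is hidden, since the evidence is qualitative. I can check by adding equal amounts of purified LDL to buffer and retentate.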